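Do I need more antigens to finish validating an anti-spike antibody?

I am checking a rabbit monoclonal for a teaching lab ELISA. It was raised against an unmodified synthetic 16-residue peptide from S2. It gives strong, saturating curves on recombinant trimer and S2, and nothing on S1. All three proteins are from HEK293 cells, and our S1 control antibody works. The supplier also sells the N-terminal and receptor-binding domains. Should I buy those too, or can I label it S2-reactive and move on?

The unmodified peptide immunogen is the deciding detail. Your antibody was raised against a known stretch of amino acids with no sugar attached, and it binds exactly the proteins that contain that stretch. Label it S2-reactive and skip the extra domains.

Those purchases are worthwhile when you are searching for the unknown epitope of a glycan-reactive antibody. Similar sugars occur at many places on spike, and their presentation may vary between constructs. Such an antibody can miss S1 while binding the N-terminal domain alone, so its negative subunits cannot be dismissed. Your S1 is negative for the ordinary reason that it lacks the target sequence. Your trimer curve also shows that the epitope is available in the larger antigen under your assay conditions.

To finish routine validation, choose an antibody concentration below saturation and preincubate it with excess immunizing peptide. Run it on S2 and trimer beside an unrelated-peptide control and a secondary-only blank. Only the immunizing peptide should block binding. Record that result with the working dilution and lot numbers.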